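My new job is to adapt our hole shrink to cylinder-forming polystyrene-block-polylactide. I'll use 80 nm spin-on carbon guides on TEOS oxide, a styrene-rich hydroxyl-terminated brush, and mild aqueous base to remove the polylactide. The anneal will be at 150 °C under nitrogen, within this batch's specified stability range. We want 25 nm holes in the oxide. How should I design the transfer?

Anyone would ask about polylactide degrading on the hotplate, but the anneal stays within its limits. The less obvious issue is that I'm relying on one graft to govern two substrates. A graft may mask one and leave the other's attraction showing. Because the blocks are joined, a surface that collects one block also collects a sheet of the other just above it.

Here the oxide might collect polar polylactide, roofed over with PS that base won't touch. I would then overestimate the pore depth, etch too briefly, and perhaps reject a usable polymer.

The established case is PS-b-PMMA. There a styrene-rich brush can leave TEOS PMMA-wetting while making carbon PS-wetting, and the floor's separate PMMA layer puts a PS plug tens of nanometers thick under the cylinder. Sparse grafting is the suggested cause, but is unconfirmed. For polylactide I have grounds to check, and no thickness that I can borrow.

I'll anneal a lamellar version at 1.25 periods on both materials, brushed and bare. I can't assume which block takes the free surface, so I'll read islands and holes against bare oxide, which should attract polylactide. If brushed oxide matches that reference and brushed carbon does the opposite, I should anticipate a plug. Cross-sectional TEM after hydrolysis will settle it. I'll time a directional oxygen etch from the measured residue and in-hole rate, with overetch, and confirm that enough mask remains for the fluorocarbon step.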